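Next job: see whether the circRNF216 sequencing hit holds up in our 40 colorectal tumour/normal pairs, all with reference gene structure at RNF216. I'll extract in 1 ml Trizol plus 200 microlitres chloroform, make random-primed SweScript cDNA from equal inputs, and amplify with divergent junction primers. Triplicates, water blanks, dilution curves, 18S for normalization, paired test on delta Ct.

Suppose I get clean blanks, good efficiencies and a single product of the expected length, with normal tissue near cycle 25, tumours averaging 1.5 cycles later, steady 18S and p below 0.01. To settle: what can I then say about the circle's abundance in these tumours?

Divergent primers point away from each other on linear RNF216 sequence and face each other only once back-splicing has joined the exon ends. Could genomic DNA carried over from the Trizol interphase give the same signal? That would take a tandem duplication or similar rearrangement, and these samples all have the reference structure. Mispriming on trace DNA would be very unlikely to give one product of the right length near cycle 25 with good dilution curves, so DNA is not a credible source.

Random priming copies circles despite their lack of a poly(A) tail, and steady 18S means the shift isn't due to input. The delta delta Ct is therefore +1.5, and at roughly one doubling per cycle, the tumour-to-normal ratio is 2^-1.5, or about 0.35.

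I can say that circRNF216 is on average about 2.8-fold less abundant in these tumours than in matched normal tissue, a reduction of roughly 65% (40 pairs, p below 0.01). If the sequencing hit was a decrease, it holds up.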